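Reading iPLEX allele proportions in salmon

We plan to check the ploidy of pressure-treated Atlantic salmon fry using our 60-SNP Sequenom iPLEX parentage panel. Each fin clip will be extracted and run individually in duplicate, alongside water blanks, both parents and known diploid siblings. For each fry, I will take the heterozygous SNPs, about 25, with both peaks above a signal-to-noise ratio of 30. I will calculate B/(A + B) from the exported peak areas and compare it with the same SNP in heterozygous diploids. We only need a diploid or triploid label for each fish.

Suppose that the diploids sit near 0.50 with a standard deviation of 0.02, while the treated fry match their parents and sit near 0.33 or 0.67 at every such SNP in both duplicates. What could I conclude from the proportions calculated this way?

A heterozygous diploid carries one copy of each allele, while a heterozygous triploid carries two of one and one of the other. The expected proportions are therefore 0.50 versus 0.33 or 0.67. Your shift is about eight diploid standard deviations at each of roughly 25 SNPs, so only a systematic error could plausibly imitate it.

The chemistry can certainly skew peak areas. The terminators that distinguish alleles by mass can be incorporated at different rates, the products can ionize differently, and a salt adduct of one product can land on another's peak. But you are comparing each SNP with itself in known diploids, and those sit near 0.50, so these effects are evidently small. An unusually salty extract would affect particular masses, and should not create a twofold imbalance across the panel. Your signal threshold and agreeing duplicates also make baseline noise or random amplification from scarce template very unlikely.

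Salmon have many duplicated regions, so some primers could amplify a second locus. That would also show up in the parents and diploid siblings, however, and would affect only certain assays. Contamination from another fin clip could survive duplication and leave the water blanks clean, but it would give different proportions depending on the two fishes' genotypes. In particular, SNPs heterozygous in both would stay at 0.50, and you see none that do.

Pressure treatment could conceivably leave you with something other than a full triploid. A diploid with only maternal chromosomes would lack paternal alleles and still give 0.50 wherever it was heterozygous. A few extra chromosomes would shift only the markers on them, and substantial mosaicism in the fin would pull the values toward the middle. None of these fits your pattern.

You can conclude with high confidence that these fry are triploid. The proportions, calculated as you describe, are sufficient for the label you need, so go ahead.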